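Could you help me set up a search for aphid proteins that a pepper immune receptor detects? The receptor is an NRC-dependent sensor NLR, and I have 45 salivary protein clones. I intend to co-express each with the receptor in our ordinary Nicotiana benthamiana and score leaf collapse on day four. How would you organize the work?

First express the receptor alone in wild-type and nrc2/3/4 leaves. Solanum americanum Rpi-amr5 and Rpc2 kill without effectors by activating the resident NRC helpers, and if yours does too, every clone will look positive.

If it is quiet and functional in wild type, screen there. If both genotypes die, replacing those helpers won't help. If only wild type dies, try pepper NRC2 in the knockout. Pepper origin guarantees nothing, so confirm that it stays quiet with your receptor and supports a known sensor and effector pair. Then screen, count negatives as inconclusive, and pursue the effector-dependent hits.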